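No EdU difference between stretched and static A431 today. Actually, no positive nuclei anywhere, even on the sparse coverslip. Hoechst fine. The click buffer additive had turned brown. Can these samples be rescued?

Yes, very probably. The brown additive is the likely culprit: it is the reducing agent, usually ascorbate, and once oxidised it cannot generate the copper(I) that drives the click reaction. Any incorporated EdU should still be there, ready to label.

Keep the samples in PBS at 4°C in the dark, and soak off any mounted coverslips gently. Wash three times in PBS, then with 3% BSA. Make a new cocktail using fresh additive, or freshly dissolved sodium ascorbate at about 10 mM final. Add it last, use the mix within 15 minutes, and stain for 30 minutes at room temperature in the dark. Wash and repeat the Hoechst.

Try the sparse coverslip first, since growing A431 should give plenty of positives. If it lights up, restain the stretched and static samples together. Until then, today's result says nothing about stretch.

If it stays blank, give fresh cells 10 µM EdU for two hours and stain with the same reagents. A signal there suggests the original pulse failed, which means repeating the experiment. No signal points to the azide, copper or imaging settings.

Store the new additive in single-use aliquots at −20°C and discard any that discolour.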